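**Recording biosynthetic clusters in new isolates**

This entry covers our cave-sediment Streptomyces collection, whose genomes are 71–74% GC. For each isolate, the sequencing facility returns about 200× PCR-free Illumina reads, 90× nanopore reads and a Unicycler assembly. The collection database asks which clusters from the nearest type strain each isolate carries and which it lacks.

1. **Make a fresh assembly from nanopore reads only, using Canu.** Unicycler builds on the Illumina graph and can carry its omissions forward. In genomes like ours, these can exceed a tenth of the sequence, even without PCR.
2. Reassemble read subsets to look for a plateau, because high-GC assemblies may need around 70×.
3. Polish with Pilon, because indels hide real clusters and create false ones. This adds little with R10.4 reads at about 40× or more.
4. Align the assemblies and calculate (long-read length − hybrid length) / hybrid length, excluding contaminants and duplicated ends. Evidence above 70% GC is thin and other groups' results differ, so measure this for every isolate.
5. Annotate both and pair clusters by DNA alignment, because frameshifts obscure protein matches. Flag split and contig-end clusters, which inflate counts.
6. Map raw long reads to the type strain to test each missing cluster directly. Enter "absent" only if they agree with Canu. Otherwise, enter "not detected in this assembly" and name the assembler.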